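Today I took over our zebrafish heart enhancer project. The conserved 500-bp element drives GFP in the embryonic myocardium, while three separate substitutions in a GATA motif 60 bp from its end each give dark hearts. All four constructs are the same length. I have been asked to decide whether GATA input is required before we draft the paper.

Every mutant leaves the motif's neighborhood in place, where a broken complex might silence everything else. I therefore need a truncation removing that whole end, tested beside the originals. Dimmer hearts would support activation. Green hearts would send me to flip 50–80 bp around the motif, both mutated and intact, with expression from both favoring local disruption. I must also consider that truncation removed a repressor along with a real activator. Before ruling GATA out, especially if flipping fails, I will mutate adjacent sites with and without the GATA substitution and watch for increased fluorescence.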